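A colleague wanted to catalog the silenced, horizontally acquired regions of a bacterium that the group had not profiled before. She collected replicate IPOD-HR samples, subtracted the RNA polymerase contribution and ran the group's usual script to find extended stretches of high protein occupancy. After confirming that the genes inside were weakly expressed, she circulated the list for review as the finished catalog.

The catalog may be incomplete, because silencer-bound DNA can be depleted from the interphase. In *Vibrio cholerae*, AT-rich acquired regions overlapping H-NS often score negative, whereas positive domains, though also quiet, are GC-richer and enriched for metabolic genes. She should multiply her scores by −1, recompute thresholds and rerun the script, keeping both lists separate. Negative calls must show depletion against input before polymerase subtraction, which can create troughs at active genes. Known silenced islands can reveal which sign applies here, but assignments need binding or deletion evidence.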